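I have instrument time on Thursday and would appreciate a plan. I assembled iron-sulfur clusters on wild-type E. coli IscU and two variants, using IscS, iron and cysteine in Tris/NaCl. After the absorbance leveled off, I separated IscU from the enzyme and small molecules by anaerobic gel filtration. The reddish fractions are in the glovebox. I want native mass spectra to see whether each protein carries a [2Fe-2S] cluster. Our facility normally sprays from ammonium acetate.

Ammonium acetate is a suitable choice for these samples. It causes trouble when IscS has to build clusters in the spray solution, because it inhibits the enzyme. That kind of experiment calls for 200 mM ammonium formate at pH 8.0, with an optical comparison against Tris/NaCl to measure the remaining inhibition. Your assembly has finished, however, and gel filtration has removed the enzyme and substrates. There is no catalysis left to inhibit, so follow the facility's routine.

1. Deoxygenate the usual ammonium acetate solution, for example 200 mM, with its pH adjusted close to that of your fractions.
2. Exchange each sample into it inside the glovebox, shortly before measurement. Desalt thoroughly, because residual Tris and sodium broaden the peaks.
3. Take an absorbance spectrum before and after exchange. Compare the ratio of 456 nm to 280 nm absorbance to check that the fragile cluster has survived handling.
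4. Dilute to about 10 µM IscU, flush the line with deoxygenated buffer and carry the sample over in a gastight syringe.
5. Acquire with gentle source settings, since excessive activation can damage the cluster. Measure the cluster-free form of each protein under the same settings, so that every variant has its own reference mass.
6. Deconvolute the spectra and subtract the reference mass. A [2Fe-2S] cluster adds roughly 174–176 Da. A ladder of +32 Da peaks can reflect sulfur adducts and does not establish that a cluster is present.
7. If an assignment is ambiguous, prepare labeled material by your existing procedure. The peak should move about 2 Da with iron-57, or about 4 Da with sulfur-34 cysteine.

You can then report which purified proteins carry the cluster. These spectra describe the finished products and say nothing about how quickly they formed, which your question does not require.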